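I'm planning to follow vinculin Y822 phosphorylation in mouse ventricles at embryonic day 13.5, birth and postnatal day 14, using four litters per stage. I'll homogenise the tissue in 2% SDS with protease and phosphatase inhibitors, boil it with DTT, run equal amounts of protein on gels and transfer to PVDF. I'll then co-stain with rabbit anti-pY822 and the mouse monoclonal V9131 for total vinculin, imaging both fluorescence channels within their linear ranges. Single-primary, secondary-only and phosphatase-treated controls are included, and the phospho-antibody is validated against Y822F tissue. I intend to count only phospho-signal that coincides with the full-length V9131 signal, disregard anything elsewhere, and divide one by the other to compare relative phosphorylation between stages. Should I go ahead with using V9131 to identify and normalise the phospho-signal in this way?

Your controls cover most of what could make two overlapping signals misleading. Endogenous mouse IgG can bind the anti-mouse secondary, but after boiling with DTT its chains run near 50 and 25 kDa, well away from vinculin. The single-primary blots will reveal competition between the antibodies or bleed between channels. Y822F tissue establishes site specificity, and the phosphatase control should show whether phosphorylation affects V9131 binding.

The difficulty is the rule of disregarding everything outside one band. That suits fibroblasts or epithelial cells, where vinculin is essentially a single species near 120 kDa. Ventricular muscle also makes metavinculin, a splice form with 68 extra residues in its tail, which runs somewhat higher. The insertion lies beyond Y822, so the tyrosine and its surrounding sequence are retained. A phospho-band above vinculin could therefore be real Y822 phosphorylation, and it too would disappear with phosphatase or the Y822F mutation.

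This matters for your time course because the share of metavinculin may well rise as the muscle matures. If you discard the upper band, a shift of phosphorylated protein towards that isoform would go unseen, and the lower band might not represent the whole pool. If the bands merge, a change in isoform mixture could look like a change in phosphorylation of vinculin itself. I am confident that metavinculin needs allowing for, particularly at day 14, but cannot predict how much phospho-signal it will carry.

I expect V9131 to recognise both forms, so there is no evident reason to replace it. Smaller fragments are a lesser concern, since SDS and inhibitors should limit cleavage during extraction, and excluding them is reasonable for a measurement of intact protein.

Go ahead with V9131, but widen your rule to include both full-length isoforms. Use a gel that separates them clearly, around 6 to 7.5% acrylamide, and calculate a separate ratio of phospho-signal to total signal for each band. The lower band will answer your original question, and the upper one will show whether metavinculin follows the same course.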